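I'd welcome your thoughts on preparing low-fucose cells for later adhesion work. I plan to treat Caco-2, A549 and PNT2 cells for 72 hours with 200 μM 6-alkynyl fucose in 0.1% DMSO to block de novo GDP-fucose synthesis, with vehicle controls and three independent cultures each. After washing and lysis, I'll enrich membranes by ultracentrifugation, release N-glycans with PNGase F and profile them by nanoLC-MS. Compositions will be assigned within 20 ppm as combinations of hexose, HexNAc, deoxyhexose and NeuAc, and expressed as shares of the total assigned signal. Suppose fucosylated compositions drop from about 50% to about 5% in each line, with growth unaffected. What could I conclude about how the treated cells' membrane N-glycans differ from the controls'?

I start with how this inhibitor works. The salvage pathway converts 6-alkynyl fucose to its GDP derivative, which inhibits FX in de novo GDP-fucose synthesis. But that derivative is also a fucosyltransferase donor, which is why the same compound is used as a clickable glycan label. With 200 μM supplied for 72 hours and the natural competitor depleted, conditions favour its transfer even if it is a poorer substrate. How much is transferred will depend on each line's enzymes.

Would I see it? An alkynyl fucose residue is about 156.042 Da, against 146.058 for fucose. That 9.984 Da shift is far outside 20 ppm, which is only 0.04 Da on a 2,000 Da glycan. With just the four standard building blocks, those glycans would go unassigned or be misassigned, and the remaining signal would be rescaled to 100%.

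Could that matter enough? If I start with 50 fucosylated and 50 unfucosylated molecules, and about 47 of the first group receive the analogue instead, the search reports 3 out of 53, roughly 5%. So nearly complete replacement and true loss can give the same result. I don't assume replacement is that extensive, but appreciable incorporation is plausible, and normal growth does nothing to exclude it.

I could therefore conclude that natural fucose is strongly depleted among the assigned N-glycans, but not that the cells simply carry unfucosylated versions. I would expect a mixture of loss and substitution, in proportions this analysis cannot give. I would search the raw data again with the 156.042 Da residue included, confirm hits by MS/MS, and recalculate the shares. Click labelling of membrane proteins with and without PNGase F would provide an independent check. If incorporation is substantial, I would use GMDS or SLC35C1 knockout, or similarly verified 2-fluorofucose treatment, before attributing any adhesion change to missing fucose.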